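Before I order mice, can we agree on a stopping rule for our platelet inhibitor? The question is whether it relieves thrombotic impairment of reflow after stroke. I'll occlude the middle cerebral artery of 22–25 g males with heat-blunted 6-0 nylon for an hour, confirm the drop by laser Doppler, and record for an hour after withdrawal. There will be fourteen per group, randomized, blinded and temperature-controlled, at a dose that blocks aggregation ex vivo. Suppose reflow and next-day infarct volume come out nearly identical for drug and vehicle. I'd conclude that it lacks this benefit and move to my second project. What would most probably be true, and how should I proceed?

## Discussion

A flat result could mean that the drug fails against thrombotic obstruction, or that your mice had little for it to relieve. Underdosing seems less likely given the aggregation block, assuming it covers reperfusion. Randomization, blinding and temperature control deal with the usual biases. Fourteen per group could miss a modest infarct benefit, but your confidence interval will show that.

So does this preparation reliably produce thrombotic impairment? The Doppler drop confirms only that nylon blocked the artery. Withdrawal reopens it mechanically, and much of the infarct can follow from the hour of ischemia alone. Secondary platelet and fibrin deposition can occur in filament models, but I'd expect its extent to depend on endothelial injury, and therefore on your tips and technique. Nothing you've described establishes it.

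Even poor reflow in vehicle mice wouldn't settle the matter. Constricted capillaries, leukocyte plugs, swelling or a common carotid left tied can all depress flow without responding to an aggregation blocker. Good reflow is also ambiguous, since a cortical probe watched for an hour can miss striatal or later obstruction.

My best guess, held with moderate confidence, is that nearly identical groups would mean that aggregation was not limiting flow in your preparation, leaving the drug's benefit untested. I wouldn't agree to the stopping rule yet. First run a small vehicle and sham pilot, combining an intravascular perfusion tracer with platelet and fibrin staining, to see whether unperfused vessels contain thrombi after withdrawal. If many do, run your comparison with that perfusion readout included, and stop if the interval excludes a worthwhile benefit. If few do, test the drug in a thrombotic occlusion model with recanalization before moving to your second project.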